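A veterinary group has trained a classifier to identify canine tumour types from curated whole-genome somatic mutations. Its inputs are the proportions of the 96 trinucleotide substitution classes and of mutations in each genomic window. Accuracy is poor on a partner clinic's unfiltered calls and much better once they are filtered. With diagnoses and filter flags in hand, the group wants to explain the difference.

Suppose a tumour has T true mutations with spectrum p, D scattered errors with broad spectrum u, and A calls from one context-specific artefact with narrow spectrum q. The classifier sees

x = (Tp + Du + Aq)/N, where N = T + D + A.

Its input therefore shifts by

x − p = [D(u − p) + A(q − p)]/N.

The first term flattens peaks but tends to leave them recognisable. The second builds the same false peak in every dog. False calls have positions, so they distort regional density too. Simply counting errors misses this asymmetry: setting A to zero can recover most of the accuracy, perhaps four-fifths of the loss, with D untouched.

To find q, compare failed, passing and training spectra within tumour types, and inspect classes inflated across types for repeat context. Remove each candidate alone, keep the model fixed, and compute

share recovered = (new accuracy − unfiltered accuracy)/(filtered accuracy − unfiltered accuracy).

This mechanism is plausible but unproven, and the share may differ in dogs, so confirm it in held-out animals. Filter fully for real predictions.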